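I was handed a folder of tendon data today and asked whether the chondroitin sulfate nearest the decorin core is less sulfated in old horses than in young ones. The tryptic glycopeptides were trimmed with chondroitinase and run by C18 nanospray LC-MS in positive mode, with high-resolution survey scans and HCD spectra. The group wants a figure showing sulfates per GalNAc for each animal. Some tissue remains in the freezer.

The age comparison rests on my sulfate counts. My instinct is to thaw the tissue for negative mode, because sulfate is fragile. But it falls off mainly during HCD, and loss during gentle ionization appears limited, so these survey scans should serve. Counting from fragments could make both groups look bare and hide a difference.

I will use HCD to establish the peptide, requiring three b/y ions, the bare peptide or linker ladder, and m/z 362.11. From each neutral monoisotopic precursor mass M, corrected for adducts and other modifications, I will calculate s = (M − peptide − 993.2809 − 379.1115k)/79.9568, where k counts disaccharides beyond the hexasaccharide. An integer must fit within 10 ppm. Where peptide + 212.0086 Da reveals phosphoxylose, I will subtract one.

Then I can compare s/(k + 1) between ages at matched chain lengths, remembering that the total includes any linker sulfates.

Support for low source loss comes from one setup, so I will overlay each animal's precursor traces one sulfate apart. If strong lighter peaks exactly track heavier ones, I can report only minimums.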